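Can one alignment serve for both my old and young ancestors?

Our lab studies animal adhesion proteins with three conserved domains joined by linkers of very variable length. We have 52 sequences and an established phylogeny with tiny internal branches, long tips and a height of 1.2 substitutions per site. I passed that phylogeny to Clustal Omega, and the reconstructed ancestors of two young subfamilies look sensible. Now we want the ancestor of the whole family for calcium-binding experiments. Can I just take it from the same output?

Realign for the root. Good young ancestors don't vouch for it, because in a family this divergent and indel-rich, the right guide tree can help Clustal Omega at shallower nodes while degrading the deepest ones. The same goes for PAGAN. If you are tied to either program, use its own guide tree for the root run.

1. Since you have several domains, run MAFFT E-INS-i with `--genafpair --maxiterate 1000`. It is the stronger bet at this depth, although something like a fifth of the root may still be wrong.
2. Also run PRANK guided by your phylogeny, which helps that program from root to tips.
3. Leave both alignments untrimmed. Infer marginal ancestors, with likelihood-based indels, on the established phylogeny.
4. Mark conflicts between the roots as unresolved, and distrust a conspicuously long one. Homologous residues left in separate columns can inflate an ancestor, which appears worse than packing columns too tightly.

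The ranking comes from simulated proteins and may differ for yours. You can test it by simulating on your phylogeny and scoring each pipeline at the root only.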